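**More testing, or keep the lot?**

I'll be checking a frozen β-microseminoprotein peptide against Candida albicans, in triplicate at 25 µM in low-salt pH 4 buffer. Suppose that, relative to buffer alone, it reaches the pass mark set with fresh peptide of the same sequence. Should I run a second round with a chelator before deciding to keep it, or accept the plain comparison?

**Best answer**

Testing a reagent as stored can mislead, because an inhibitor bound to it makes good material look spoiled. With these peptides the culprit is probably trace calcium, which is why a failing lot should be retested with equimolar EDTA against EDTA alone.

That error needs a failure to act on, however. Calcium lowers killing, so it cannot lift a bad lot over the mark. In the case you describe, the peptide passes without help, and you would keep it whatever a chelator showed.

Accept the plain comparison. Record killing as 100 × (1 − peptide colonies / buffer colonies), and keep the lot.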